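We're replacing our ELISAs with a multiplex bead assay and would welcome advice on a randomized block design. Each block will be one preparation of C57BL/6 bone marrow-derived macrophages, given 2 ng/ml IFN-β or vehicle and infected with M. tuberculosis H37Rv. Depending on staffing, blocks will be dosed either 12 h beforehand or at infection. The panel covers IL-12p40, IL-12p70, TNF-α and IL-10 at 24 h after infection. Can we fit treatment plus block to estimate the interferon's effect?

You need every schedule inside every block, and a treatment-by-schedule term. In these cells, IFN-β at infection lowers IL-12p40 and TNF-α, whereas a head start of 8 or 12 h raises them, TNF-α less so. Reading the supernatants on beads changes none of that. Your model would blend opposing effects, while IL-10, which goes up either way, would make the blocks look reassuringly consistent.

Divide each preparation among six conditions: IFN-β or vehicle, added 12, 8 or 0 h before infection. Randomize well positions, treat the medium identically, and infect all six together. Keep your 24 h harvest.

For each quantifiable cytokine, fit:

log concentration = block + schedule + treatment + treatment × schedule

Then extract the contrast between IFN-β and infected vehicle at each lead time. For p40, predict a negative contrast at 0 h and positive ones at 8 and 12 h. Read the p70 bead on its own, as pretreatment increases p40 without producing detectable p70.

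Arrange staffing around complete blocks, and report the three contrasts individually.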